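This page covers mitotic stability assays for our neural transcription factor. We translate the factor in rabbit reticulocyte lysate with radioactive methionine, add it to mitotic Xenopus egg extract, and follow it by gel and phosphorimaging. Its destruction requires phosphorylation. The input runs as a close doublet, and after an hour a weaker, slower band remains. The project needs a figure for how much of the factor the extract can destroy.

Lysate kinases can phosphorylate the factor during translation. If hyperphosphorylation protects it, that head start lets extra molecules escape, and direct addition underestimates the degradable fraction. The evidence comes from one muscle transcription factor, so test ours as follows.

1. Split the translation, leaving one portion untreated for comparison.
2. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating until only the fastest band remains. Soluble enzyme would carry over and disturb the extract. A plain-bead mock controls for heating and adsorption.
3. Pass each portion through a desalting spin column (about 6 kDa cutoff) equilibrated in 20 mM Tris-HCl, pH 7.5, to remove beads and free label.
4. Add 2 µL of each, with similar radioactivity, to 18 µL of the same extract at 25°C. Match the lysate fraction, because its kinases remain.
5. Take 2 µL samples from zero to 60 minutes. Divide the sum of all bands by the starting sum, so that shifts are not scored as loss.

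Later arrival at the top band and more complete degradation after treatment indicate the bias. If the portions behave alike, omit the treatment.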